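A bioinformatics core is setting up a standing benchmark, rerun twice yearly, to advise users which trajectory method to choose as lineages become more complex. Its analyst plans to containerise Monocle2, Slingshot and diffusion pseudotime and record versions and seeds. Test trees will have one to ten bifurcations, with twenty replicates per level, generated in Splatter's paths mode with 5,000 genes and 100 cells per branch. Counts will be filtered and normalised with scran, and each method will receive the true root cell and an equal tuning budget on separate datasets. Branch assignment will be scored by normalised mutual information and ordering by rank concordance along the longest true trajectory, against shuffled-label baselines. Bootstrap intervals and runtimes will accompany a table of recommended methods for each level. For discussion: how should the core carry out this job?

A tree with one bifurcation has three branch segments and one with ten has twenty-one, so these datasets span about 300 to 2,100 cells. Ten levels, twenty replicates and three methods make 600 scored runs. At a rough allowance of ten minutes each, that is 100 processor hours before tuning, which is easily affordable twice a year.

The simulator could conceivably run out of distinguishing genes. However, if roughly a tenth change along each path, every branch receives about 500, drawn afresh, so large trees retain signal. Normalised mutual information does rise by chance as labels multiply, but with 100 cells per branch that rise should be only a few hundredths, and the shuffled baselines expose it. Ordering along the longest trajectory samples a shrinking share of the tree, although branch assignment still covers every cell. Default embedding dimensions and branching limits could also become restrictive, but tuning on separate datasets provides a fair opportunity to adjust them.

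Having signal along each branch still leaves a question: do unrelated branches stay apart in the space where methods fit their trees? Splatter's paths mode changes expression between waypoints without steering new branches away from old ones. That alone does not establish trouble. It has been found experimentally that, after dimensionality reduction, tips and branchpoints often lie near earlier segments, and methods join them wrongly.

These short-circuits are uncommon with few bifurcations and accumulate as more are added, becoming troublesome beyond roughly four, although the evidence is thin and that limit is not universal. They can hurt Monocle2's ordering much more than diffusion-based ordering, so the upper levels risk ranking tolerance of overlap. Where branches diverge properly, this explanation falls away and a decline is informative.

The core should make two additions. First, for all 200 trees, measure the fraction of nearest-neighbour edges joining branches that share no branchpoint, in normalised expression and in each embedding. Overlap throughout implicates the simulation, while overlap in one embedding implicates that embedding. Base advice on levels where such edges are rare. Second, repeat with PROSSTT at 100 cells per branch, checked identically, and recommend a method only where its advantage holds on well-separated trees from both.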